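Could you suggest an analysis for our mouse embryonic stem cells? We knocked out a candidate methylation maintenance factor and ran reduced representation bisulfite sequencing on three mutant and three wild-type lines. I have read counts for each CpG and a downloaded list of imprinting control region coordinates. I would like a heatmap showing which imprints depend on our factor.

Listed coordinates are approximate, and your sequencing covers patches that may sit just outside them. Strict overlap can therefore miss nearly all of a locus's signal.

First plot every covered CpG around each region, including gaps between intervals and 1–2 kb flanks. Where adjoining sites are consistently near 50% in wild type and severely reduced in mutants, merge or extend the intervals, stopping when that pattern or coverage ends. Fix these boundaries, average all CpGs adequately covered in every line, and show original and revised scores. Confirm important revisions in independent lines.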